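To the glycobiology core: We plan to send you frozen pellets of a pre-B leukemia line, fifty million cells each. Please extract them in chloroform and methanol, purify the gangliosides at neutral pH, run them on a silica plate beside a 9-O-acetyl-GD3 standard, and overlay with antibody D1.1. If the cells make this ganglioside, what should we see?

Reply: You are identifying a whole molecule with a reagent that sees only a small part of it. Such a part can outlast processing and show up on carriers nobody intended to measure, provided those carriers are in the sample. On Western blots of these leukemias, D1.1 detects many proteins, probably through similar sugars, including a 100 kDa band attributed to nucleolin. That is why whole-cell staining can't be credited to the lipid alone.

Your purification, however, leaves the proteins behind, and neutral conditions spare the acetyl group. Expect staining at about the position of the standard, and read it as 9-O-acetyl-GD3. Thin-layer overlay is an accepted way to claim the ganglioside itself, so send the pellets and we will run them as requested.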